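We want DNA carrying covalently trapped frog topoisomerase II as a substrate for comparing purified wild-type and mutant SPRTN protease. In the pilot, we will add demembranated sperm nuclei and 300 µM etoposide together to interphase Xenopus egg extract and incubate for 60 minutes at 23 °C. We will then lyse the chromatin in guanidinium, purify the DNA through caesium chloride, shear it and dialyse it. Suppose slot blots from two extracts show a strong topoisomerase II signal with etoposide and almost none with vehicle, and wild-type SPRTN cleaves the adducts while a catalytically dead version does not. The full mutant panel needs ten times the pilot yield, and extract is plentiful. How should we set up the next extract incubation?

Your pilot has already supplied two useful facts. The topoisomerase signal depends on etoposide in two extracts, and its cleavage depends on active SPRTN. The question is whether anything makes that material unsuitable for comparing mutants, or would change when you make more.

Adding etoposide together with the sperm could disturb chromatin remodelling and replication, so the drug and vehicle samples may differ in more than trapped enzyme, although results on this side effect differ between labs. That would matter if you were studying repair in normal nuclei. Here you are manufacturing a substrate, and every protease will receive the same purified DNA. Delaying the drug would alter a successful preparation for no clear benefit.

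Might the extract destroy adducts during the hour? It may remove some, but a strong signal survives. Could frog proteases carry over and explain the cleavage? Guanidinium and caesium chloride should remove them, and the lack of cleavage with dead SPRTN argues against that explanation. Ubiquitin or SUMO attached to the adducts would survive purification and might influence recognition, but that is a property of this substrate, shared across the panel provided everyone receives one batch.

Now consider the increase itself. Packing ten times as many nuclei into the same volume would reduce the topoisomerase available per nucleus, so yield might not follow. One large tube could change mixing and aeration. With plentiful extract, you have no reason to accept either uncertainty.

I would set up twelve pilot-sized reactions, allowing a little for losses, with the same sperm concentration and 300 µM etoposide added at the start, for 60 minutes at 23 °C. Purify at the pilot loading per gradient, then pool and aliquot the product so that batch differences cannot masquerade as mutant effects. Before spending it on the panel, compare one aliquot with the pilot for adduct signal per unit DNA and cleavage by wild-type SPRTN. I am fairly confident this will give you enough equivalent substrate.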